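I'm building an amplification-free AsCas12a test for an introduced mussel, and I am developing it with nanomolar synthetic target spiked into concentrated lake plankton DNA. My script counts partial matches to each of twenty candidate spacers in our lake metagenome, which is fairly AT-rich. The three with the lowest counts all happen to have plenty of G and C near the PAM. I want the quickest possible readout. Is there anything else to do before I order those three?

Rerank them first, because those three could be among the most inhibited. Even at equal decoy counts, background DNA slows some guides severalfold more than others, probably partly because GC-rich seeds linger at decoys. Read each guide's first eight spacer bases from the PAM end. Prioritize five or more purines, then low GC. Don't lower GC with uracil, since pyrimidine-rich, especially uracil-rich, seeds generally do worst. Keep counts secondary. These rules are untested in AT-rich backgrounds, so compare your shortlist in plankton DNA, in triplicate, and keep whichever reaches half its blank-subtracted plateau first.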